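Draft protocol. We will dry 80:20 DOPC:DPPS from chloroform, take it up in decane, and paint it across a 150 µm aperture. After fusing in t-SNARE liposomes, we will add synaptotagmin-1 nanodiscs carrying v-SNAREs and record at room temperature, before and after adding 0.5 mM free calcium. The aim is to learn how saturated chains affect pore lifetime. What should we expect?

Comments. The ingredient under test has to travel to the experiment in a solvent. A solution delivers reliably only what dissolves in it, so the weighed recipe can differ from the finished sample.

Here DPPS dissolves poorly in decane, even after chloroform premixing. Expect failed membranes, or ones short of DPPS by an unknown amount. You could end up crediting saturated chains with the behaviour of a largely DOPC bilayer.

Soluble DOPS is no escape, since it lacks the chain packing you are studying. Deliver DPPS from water instead:

1. Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL pure water.
2. Mix 5 µL with 1 µL t-SNARE liposomes.
3. Dry this over the aperture, cup horizontal, for 60 minutes under vacuum.
4. Mount promptly, fill the cup with buffer, and press its top to clear the plug.
5. Fill the cis chamber and reseal with a brush dipped in plain decane.
6. Confirm thinning, exchange the cis buffer, and add nanodiscs. Calcium should leave DPPS pores unchanged while greatly prolonging openings in identically prepared DOPS controls.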